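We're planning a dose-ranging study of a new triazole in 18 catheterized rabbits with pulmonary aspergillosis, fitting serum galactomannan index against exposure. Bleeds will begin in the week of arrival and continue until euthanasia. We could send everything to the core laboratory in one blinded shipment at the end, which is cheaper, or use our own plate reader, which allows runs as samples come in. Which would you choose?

These options differ in whether you learn each animal's starting value before or after committing it. A fall in a marker can only be interpreted if the marker wasn't already high for some other reason. When that is discovered afterward, the choice is between misleading data and missing data.

Here the marker is galactomannan, and some rabbits are strongly positive before infection and stay so throughout. Nobody knows why. In your fit, they would appear to fail at whatever exposure they received, making the triazole look weaker and tending to raise its target. High background can mask change, so subtracting it is unreliable, and the single shipment would reveal all this when no replacement was possible.

Use your own reader, at least until inoculation. Assay during acclimatization, before catheter surgery, against a prespecified cutoff, starting from 0.5 and checking it against your uninfected animals. Rebleed positives and replace any that stay positive. Repeat within a day before inoculation, and have the results before you randomize.

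If a third fail, enrolling 18 takes 27 rabbits on average, and 32 gives about 90% assurance. That fraction rests on thin evidence, and your colony may be unaffected, so screen a first batch before ordering many extras. Everything drawn after inoculation can still go to the core laboratory in one blinded shipment.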